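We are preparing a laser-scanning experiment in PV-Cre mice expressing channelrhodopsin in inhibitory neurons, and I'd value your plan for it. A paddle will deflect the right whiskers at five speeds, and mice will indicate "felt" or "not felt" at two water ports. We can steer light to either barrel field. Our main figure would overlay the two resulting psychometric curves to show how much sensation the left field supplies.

The customary choice is to treat the mirror-image site as inert, but silencing it raises "felt" reports, even without a deflection. Contralateral silencing lowers them, so your curves would separate by more than the real deficit. Outcomes differ from lab to lab, so establish what happens on your rig.

Add zero speed, sample near threshold, and plot each site against interleaved laser-off trials. Record to confirm inhibition, and include a control with the beam visible but blocked from the brain. Show false alarms and d′, the z-transformed hit rate minus the z-transformed false-alarm rate.

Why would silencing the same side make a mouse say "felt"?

It mainly shifts the decision. Simple sensory loss cannot explain it, and the bias follows the answer's meaning when ports are reversed. The circuit is unsettled. The superior colliculi might become unbalanced, or mice might compare the two cortices, so that silencing one offsets the evidence.

Either way, bilateral silencing largely cancels the bias. If right-side light shifts reports, treat it as an experimental condition, illuminate both mapped fields with matched light per site, and check for cancellation before drawing your figure.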